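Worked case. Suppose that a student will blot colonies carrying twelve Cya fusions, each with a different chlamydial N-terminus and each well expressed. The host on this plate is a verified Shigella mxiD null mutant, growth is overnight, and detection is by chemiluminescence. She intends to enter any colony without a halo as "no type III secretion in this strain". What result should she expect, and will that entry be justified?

The entry turns a lack of visible response into a negative finding, which is risky wherever a process can go on undetected. In the secreting ipaB strain, that risk is real. Some fusions inexplicably form no halo despite carrying a signal, and each blank must be followed by a liquid assay that weighs release against expression.

For secretion to be overlooked, though, the cell must be capable of it. MxiD forms the outer-membrane ring of the type III apparatus, and a null mutant has no working channel, whatever signal the fusion carries. There is no type III export here for the blot to miss.

She should expect no halos. Since her entry describes only this strain, she can record the blanks as planned, without further testing.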